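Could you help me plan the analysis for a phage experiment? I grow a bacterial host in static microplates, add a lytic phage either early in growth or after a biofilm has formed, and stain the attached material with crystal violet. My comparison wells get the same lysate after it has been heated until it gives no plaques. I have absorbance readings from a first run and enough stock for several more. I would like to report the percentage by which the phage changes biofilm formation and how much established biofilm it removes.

Add wells that receive an equal volume of plain medium, and make them the denominator for every percentage. Treat the heated lysate as a separate treatment. Although it cannot infect, it can itself increase biofilm, and a raised baseline hides stimulation and exaggerates removal. If it lifted staining by a quarter, a live stock that did nothing would appear to remove a fifth. Your first run cannot reveal this, so repeat it as follows.

1. Seed wells with 200 µL of culture at an OD600 of 0.15, and include cell-free blanks.
2. For each strain and addition time, give separate groups 10 µL of live stock (P, about 10^6 PFU), identically diluted heated stock (H), or plain medium (U).
3. For formation, dose separate wells at 0, 3, and 6 hours, and stain at 24 hours. For removal, dose 24-hour biofilms and stain at intervals over the next 24 hours. Always read OD600 before staining.
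4. Take blank-corrected means within each independent experiment. Report both the live effect, 100 × (P − U) / U, and the heated effect, 100 × (H − U) / U.
5. Calculate H/U. This is the factor by which your original baseline would divide the fold change, so the two baselines are interchangeable only if it is near one.

That last check matters because the evidence comes from one phage and two related Shewanella oneidensis strains, and results from other labs are mixed. Your heated stock could have a different effect or none.

You can still compare P with H to ask whether heating changes what the stock does, although this does not cleanly isolate infection. P against U describes the whole preparation, so separating particles from debris requires purified phage or phage-free lysate.

If live phage raises staining, do not assume that infection failed. Look for a drop in OD600, and use microscopy to check for dead cells and extracellular DNA, which may promote attachment.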